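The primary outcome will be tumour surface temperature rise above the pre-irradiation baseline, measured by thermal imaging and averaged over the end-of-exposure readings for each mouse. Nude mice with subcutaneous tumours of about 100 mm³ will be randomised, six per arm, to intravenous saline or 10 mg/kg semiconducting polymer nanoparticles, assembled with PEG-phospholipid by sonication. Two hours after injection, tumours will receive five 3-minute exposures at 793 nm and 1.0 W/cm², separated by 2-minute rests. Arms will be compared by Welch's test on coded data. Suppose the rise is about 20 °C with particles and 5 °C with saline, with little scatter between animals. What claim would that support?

Let's start with what the camera sees. It reads thermal infrared from the skin over the tumour, far from the wavelengths of the laser or the polymer's fluorescence, so we are measuring real surface warming. The saline arm tells us that the laser and tissue alone contribute about 5 °C, leaving about 15 °C to explain.

Could something else in the formulation supply that? PEG-phospholipid and saline barely absorb at 793 nm. Sonication could leave traces of probe metal, and assembly could leave some solvent, but these would have to produce about three times the tissue's own heating after dilution through a mouse. That is implausible beside 10 mg/kg of particles made from a strong absorber. The lipid does influence circulation and delivery, but that is part of the formulation we are testing.

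Next we have the handling. Anaesthesia and injection can change skin temperature and perfusion, and two-minute rests may leave heat to carry into the next exposure. Both arms share those steps, however, and we subtract each animal's baseline. Carryover makes our number specific to this five-exposure schedule, but it cannot create the gap without extra absorption.

Finally, we should ask where the absorber sits. At two hours, many particles may still be circulating, so those in tumour vessels and overlying skin can contribute alongside any that have entered the tumour tissue. That limits what we can say about targeting, while leaving the heating comparison intact.

So we can claim that these intravenous nanoparticles increase laser-induced tumour surface heating by about 15 °C over saline, roughly a fourfold rise, at this dose, timing and exposure schedule. With little scatter, Welch's test should support that decisively. It is good evidence of photothermal activity in vivo, while selective accumulation, temperature at depth and tumour control would each need their own measurements.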